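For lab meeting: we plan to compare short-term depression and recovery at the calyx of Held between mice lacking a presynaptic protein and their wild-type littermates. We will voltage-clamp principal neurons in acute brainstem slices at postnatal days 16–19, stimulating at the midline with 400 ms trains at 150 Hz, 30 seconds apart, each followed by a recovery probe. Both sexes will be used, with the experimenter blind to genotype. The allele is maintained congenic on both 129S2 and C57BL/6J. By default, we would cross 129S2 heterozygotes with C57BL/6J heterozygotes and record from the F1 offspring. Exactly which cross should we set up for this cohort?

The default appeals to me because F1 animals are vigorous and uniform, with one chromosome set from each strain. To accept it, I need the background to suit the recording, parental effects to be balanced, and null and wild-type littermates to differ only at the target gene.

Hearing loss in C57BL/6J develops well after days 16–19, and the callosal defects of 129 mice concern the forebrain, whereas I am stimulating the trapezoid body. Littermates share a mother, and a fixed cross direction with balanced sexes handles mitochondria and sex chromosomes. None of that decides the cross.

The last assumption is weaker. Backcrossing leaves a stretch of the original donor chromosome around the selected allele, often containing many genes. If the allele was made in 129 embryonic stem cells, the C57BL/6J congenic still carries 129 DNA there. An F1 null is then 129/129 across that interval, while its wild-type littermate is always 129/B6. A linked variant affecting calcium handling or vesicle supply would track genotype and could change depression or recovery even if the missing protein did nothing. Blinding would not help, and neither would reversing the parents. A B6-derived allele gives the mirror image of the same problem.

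Is there any reason to expect such a variant here? It would have to lie in roughly one percent of the genome, differ between these strains, and alter transmission appreciably when only one copy changes. Nothing stated points to one. This is the ordinary limitation of a congenic knockout, worth stating in the report but too slight a reason to change the breeding.

The other question is whether the hybrid background could leave me too little depression to compare. In a living animal, spontaneous firing can depress the calyx before any stimulus begins, so a strain difference in that firing could matter. Slicing removes the cochlear drive, however, and the axons are essentially silent until I stimulate them. Each synapse starts rested, receives the same 60 stimuli, and then has 30 seconds to recover, several times a slow recovery constant of a few seconds. The protocol sets the activity equally for both genotypes.

I would keep the default: cross 129S2 heterozygotes with C57BL/6J heterozygotes and record from the F1 nulls and their wild-type littermates, each expected to be a quarter of the pups.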